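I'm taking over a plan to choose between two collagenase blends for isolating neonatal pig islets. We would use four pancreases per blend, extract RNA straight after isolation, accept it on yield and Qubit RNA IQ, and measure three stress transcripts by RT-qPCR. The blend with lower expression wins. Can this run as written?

A low signal wins here, and only an indirect score certifies that the samples can give a signal at all. If that score senses something that persists in spoiled material, spoilage can win the contest.

Fresh islets carry acinar cells, whose RNase probably fragments the RNA, and the fragments may still bind the IQ dye. A blend leaving more acinar tissue could therefore look gentler. Normalization might not rescue this, because transcripts break down unevenly.

So it isn't ready. Though the evidence is slim, IQ can pass severely degraded RNA that amplifies poorly, and we haven't validated it against electrophoresis. I should expect an RNA integrity number near 2 on day 0. I'll record acinar contamination and run every extract on the TapeStation, requiring similar values for both blends, ideally 7 or above. Anything below 5 fails. If all fail and day 0 is essential, I'll use short amplicons and call the comparison exploratory.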